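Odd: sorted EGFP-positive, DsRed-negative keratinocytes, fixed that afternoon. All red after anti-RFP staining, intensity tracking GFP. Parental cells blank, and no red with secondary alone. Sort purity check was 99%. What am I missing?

Your anti-RFP is probably recognizing EGFP. Blank parental cells and a clean secondary control don't test for that, and a 1% sort impurity can't make every cell red. I'd consider these in order:

1. Antibody cross-reactivity best explains red scaling with green. Stain cells that express EGFP but have never carried DsRed, using only anti-RFP and its secondary. If they turn red, switch to a monoclonal or another antibody verified not to bind GFP, and validate it on those same cells.

2. If you also used anti-GFP, the red secondary may be binding that antibody, or boosted green may be bleeding through. Run the full stain without anti-RFP. If red remains, use primaries from different hosts, cross-adsorbed secondaries and sequential imaging, ideally with RFP detection in far red.

3. The cells could contain real DsRed below your sort gate, since antibodies detect immature protein and amplify traces. This matters mainly if they carry both genes or recently switched from red to green, as DsRed lingers for days. In that case the EGFP-only control will be clean, and a blot should show DsRed in your sorted cells.

Meanwhile, rely on native DsRed fluorescence, with a DsRed-positive sample alongside for comparison. I wouldn't repeat the sort on the strength of this stain.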